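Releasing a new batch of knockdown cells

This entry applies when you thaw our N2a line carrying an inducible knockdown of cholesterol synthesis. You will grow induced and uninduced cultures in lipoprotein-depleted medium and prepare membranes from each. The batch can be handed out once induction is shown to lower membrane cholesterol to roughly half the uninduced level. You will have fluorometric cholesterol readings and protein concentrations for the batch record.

Use the ordinary cholesterol assay. We require gradients and a wider lipid panel when interpreting mild cyclodextrin treatment, which can displace N2a proteins from detergent-resistant membranes and lower phosphatidylcholine and sphingolipid shares without changing the cholesterol reading. That outcome varies among labs and should be checked locally in such work. Batch release asks only about a large, genetically produced drop, which this assay measures directly.

1. Grow three independent pairs of cultures in one lot of medium, because residual lipoprotein supplies cholesterol and can vary between lots.
2. Harvest at similar density and prepare membranes side by side, so that handling affects both groups equally.
3. Read samples alongside blanks and cholesterol standards. Dilute any above the linear range, since saturation understates differences.
4. Divide cholesterol by membrane protein, so that a smaller harvest does not pass for depletion.
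5. Divide each induced value by its uninduced partner, which gives the fraction remaining.

When the ratios cluster around 0.5, sign the record and release the batch.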